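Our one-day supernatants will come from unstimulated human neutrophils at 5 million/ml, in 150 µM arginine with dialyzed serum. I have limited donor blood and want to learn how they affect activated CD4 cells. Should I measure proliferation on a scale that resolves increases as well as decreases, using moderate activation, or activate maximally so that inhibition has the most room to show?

The second design commits you to a direction in advance. That's risky for any mixture whose opposing ingredients take effect at different speeds, because the winner changes with the age of the sample, and a saturated readout hides increases.

After one day, arginase won't have removed enough arginine to stop division, while the neutrophils' small stimulatory factor will have been present almost from the start. Maximal activation could flatten that boost into "no effect".

Leave room in both directions. Supernatant conditioned for 24 hours should enhance proliferation without any inhibitor, however high its arginase activity, and suppression needs about 48 to 72 hours of conditioning. Report counts as a ratio to the same donor's activated medium control, confirm increases by dye dilution, and leave one neutrophil well until 72 hours to look for the reversal.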